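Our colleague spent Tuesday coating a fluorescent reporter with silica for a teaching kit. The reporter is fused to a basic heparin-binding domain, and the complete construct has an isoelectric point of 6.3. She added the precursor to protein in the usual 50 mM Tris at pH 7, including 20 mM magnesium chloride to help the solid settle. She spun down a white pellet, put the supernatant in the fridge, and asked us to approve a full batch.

Assay that supernatant before scaling up. Magnesium can produce a pellet while leaving most protein dissolved. Simply omitting it may not help, because near-neutral proteins can give essentially no filterable powder in Tris, even with a basic domain attached. She should try 50 mM glycine at pH 7.4 without Tris or additives, watching for pH drift. This can capture nearly everything, although it has been tried on few proteins. Have her run both buffers at 1 mL and choose by capture, which is 1 − (protein mass in supernatant and wash)/(input mass).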